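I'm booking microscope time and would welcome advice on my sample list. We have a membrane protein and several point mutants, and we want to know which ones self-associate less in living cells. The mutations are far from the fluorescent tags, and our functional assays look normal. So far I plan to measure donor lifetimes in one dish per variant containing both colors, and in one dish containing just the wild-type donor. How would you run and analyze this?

Add a donor-only dish for every mutant, on every imaging day. Neither distance from the tag nor normal function guarantees an unchanged donor lifetime. It can move by a few tenths of a nanosecond, enough to cancel or mimic your entire signal. There is too little evidence to say which mutants will do this.

Look at those dishes first, keeping the compartment and acquisition settings constant. If one stands apart by more than replicates vary, confirm the construct and record its emission. A displaced spectrum calls for reviewing the Förster radius, crosstalk and detection corrections.

Next, divide each variant's amplitude-weighted lifetime with acceptor by its own amplitude-weighted lifetime without acceptor, and subtract the ratio from one. Compare these efficiencies rather than raw lifetimes, and question the reference if any is negative.

Cover donor-to-acceptor ratios from about 1:1 to 1:40 at low surface density, measuring what the cells really express. Run a non-interacting membrane protein alongside to gauge crowding. A mutant with lower efficiency may still form dimers, so back up your interpretation with an independent binding assay.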